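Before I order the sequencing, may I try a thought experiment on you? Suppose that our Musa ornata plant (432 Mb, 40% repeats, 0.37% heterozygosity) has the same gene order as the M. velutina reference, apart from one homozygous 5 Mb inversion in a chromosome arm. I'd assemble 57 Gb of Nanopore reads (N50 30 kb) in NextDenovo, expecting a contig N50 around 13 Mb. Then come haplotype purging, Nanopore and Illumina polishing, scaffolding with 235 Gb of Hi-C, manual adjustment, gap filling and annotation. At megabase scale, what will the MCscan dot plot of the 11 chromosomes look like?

Let's put the scales on the board first. We have about 130-fold Nanopore coverage, over 500-fold Hi-C coverage, and chromosomes averaging 39 Mb. With a 13 Mb contig N50, most of each chromosome should come in a handful of pieces. Now we can ask what each step might do besides its job. Extraction shears DNA, but our read length already allows for that. Polishing and gap filling act locally, and annotation can lose individual dots, but none of these moves megabases.

Purging could mistake banana's ancient duplicated regions for spare haplotypes and delete them. For that, they would have to look nearly allelic. Our alleles differ by only 0.37%, whereas those duplicates have diverged for tens of millions of years and each has full read depth, so large losses are unlikely.

Scaffolding and manual adjustment could flip or misplace a contig, inventing a rearrangement or erasing ours. However, Hi-C contacts fall steeply with distance, so a reversed multi-megabase piece would leave a conspicuous pattern at this depth. The doubtful joins should mostly involve small, repetitive contigs near centromeres, which contribute few genes to the plot. Our inversion lies in an arm, where its breakpoints will probably sit inside contigs, and both haplotypes agree on it. We should curate against our own contacts and spanning reads, so that we never straighten it merely to match M. velutina.

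So we expect 11 strong, essentially continuous diagonals, one per chromosome pair, with one interrupted by a segment of opposite slope. That segment covers 5 Mb, about an eighth of an average chromosome and roughly a few hundred genes. Depending on match filtering, we will also see fainter off-diagonal blocks from the shared ancient genome duplications, which a one-to-one filter should largely remove. Any whole chromosome running backwards just reflects arbitrary scaffold orientation. The plan should show the inversion clearly.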